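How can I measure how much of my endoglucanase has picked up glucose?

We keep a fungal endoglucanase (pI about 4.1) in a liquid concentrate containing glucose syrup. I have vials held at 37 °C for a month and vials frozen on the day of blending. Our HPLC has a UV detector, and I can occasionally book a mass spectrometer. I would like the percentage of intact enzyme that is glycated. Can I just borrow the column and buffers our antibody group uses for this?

The usual approach is boronate affinity chromatography in 250 mM ammonium acetate, sometimes with magnesium chloride, but that much salt can make an acidic protein stick without being glycated. Your percentage would come out too high. At 100 mM, the column can still capture most glycated protein with far less background.

1. Purify the frozen and warmed samples by size exclusion to remove sugar and other UV absorbers.
2. Make 100 mM ammonium acetate (7.71 g/L), adjusted to pH 8.6 with sodium hydroxide, for loading. Leave out magnesium and other salts.
3. For elution, include 400 mM sorbitol (72.9 g/L) in that buffer. Less can leave protein behind, so confirm that more does not enlarge the bound peak.
4. Run a 7.5 × 75 mm TSKgel Boronate-5PW column at 0.8 mL/min and 40 °C. Load for 6 minutes, elute for 10, clean with 100 mM acetic acid for 5, and re-equilibrate.
5. Repeat both samples at several ammonium acetate concentrations. This matters most: choose the level at which the frozen sample binds least while replicate injections still agree. Repeatability may fail below 100 mM.
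6. From blank-corrected 280 nm traces, calculate 100 × bound area / (bound area + flow-through area). Report this as apparent percent glycation, alongside the frozen value.
7. Check both fractions by intact mass. Lower salt also reduces binding of stressed material, so look for +162 Da glucose adducts in the flow-through, and consider more salt only if a substantial amount escapes. Look for unglycated species in the bound fraction too. A storage-induced −18 Da variant can bind, and subtracting the control will not correct for it.

If your enzyme is alkali-sensitive and you need its activity, acidify fractions immediately with acetic acid.

These settings rest on one fungal enzyme and one column type, so steps 5 and 7 decide whether they suit yours.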